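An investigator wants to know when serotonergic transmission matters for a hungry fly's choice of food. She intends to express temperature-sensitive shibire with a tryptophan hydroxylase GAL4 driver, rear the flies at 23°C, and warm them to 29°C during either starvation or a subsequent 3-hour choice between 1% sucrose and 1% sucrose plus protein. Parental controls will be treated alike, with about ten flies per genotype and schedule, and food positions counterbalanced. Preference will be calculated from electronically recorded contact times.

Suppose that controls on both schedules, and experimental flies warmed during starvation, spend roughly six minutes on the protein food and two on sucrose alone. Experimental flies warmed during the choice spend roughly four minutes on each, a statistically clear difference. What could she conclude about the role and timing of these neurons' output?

The counter responds to a fly touching liquid food, so it measures time in contact, which is a proxy for intake. A sluggish fly, or one with little appetite, could make so few contacts that its score drifted towards indifference. That would require a substantial fall in contact time, yet every group totals about eight minutes. The affected flies actually double their time on plain sucrose, so they have redistributed their effort.

Warmth could itself alter food choice. However, if these neurons played no part, the experimental flies would resemble the parental controls warmed during the choice, and those controls keep their 75% preference while the experimental flies fall to 50%.

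A role during starvation could be hidden if shibire blocks release only partly at 29°C. The same temperature abolishes preference during the choice, so the block is evidently effective, although a process needing very little transmission could escape it. That only modestly limits the negative result.

She can conclude that output from the neurons labelled by this driver is required during the choice period for hungry flies to show their normal preference for protein-containing food. The same block during starvation leaves later preference intact. This supports a role in evaluating the food or acting on protein need, with no evidence that the output is required while that need builds up. Since shibire blocks vesicle recycling generally, she should word the claim in terms of these neurons' output, with serotonin as the likely transmitter.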